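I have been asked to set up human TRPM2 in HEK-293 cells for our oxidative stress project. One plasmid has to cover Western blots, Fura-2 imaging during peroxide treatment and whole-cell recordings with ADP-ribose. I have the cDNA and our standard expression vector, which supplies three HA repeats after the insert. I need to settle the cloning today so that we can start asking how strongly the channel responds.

Normally I would read through all three repeats and check surface delivery. That check would mislead me, because human TRPM2 carrying C-terminal 3xHA reaches the membrane yet loses nearly all its H2O2 response and much of its ADP-ribose current. I will instead fuse one HA copy in frame and put a stop codon directly behind it, which largely restores function. Since full equivalence to wild type is unproven, I will compare calcium responses and current densities with untagged and mock-transfected cells, keeping pipette calcium the same.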